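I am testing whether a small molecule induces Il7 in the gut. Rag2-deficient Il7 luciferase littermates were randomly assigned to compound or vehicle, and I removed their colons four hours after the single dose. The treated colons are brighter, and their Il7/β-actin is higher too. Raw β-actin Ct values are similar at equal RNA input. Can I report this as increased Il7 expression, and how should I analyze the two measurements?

Yes, the ordinary reading is appropriate. These assays can part ways when a treatment changes how many producing cells an organ contains. For example, T cells given to lymphopenic mice consume IL-7 and reverse epithelial hyperplasia over roughly eight to twelve weeks. Light falls, yet colonic Il7/β-actin can rise, because normalization largely cancels the lost epithelium while receptor-dependent repression apparently eases. Labs differ on that pattern, so check it with crypt counts if you ever do transfers.

Your colons were collected after four hours, which is too soon for the epithelium to grow appreciably. The extra light therefore needs no correction for producer number.

Subtract background from each colon's total photon flux, using identical acquisition settings and luciferin timing, and compare the log-transformed values between groups. For qPCR, calculate ΔCt as Il7 Ct minus β-actin Ct, and run your statistics on those values. Report the fold change as 2^(−ΔΔCt), provided both primer pairs amplify with close to full efficiency. Treat each mouse as one replicate, give confidence intervals, and describe the result as an acute increase in colonic Il7 expression.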